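Reading hastily, I'd have called a colourless iron–sulfur scaffold protein empty, and concluded that its empty form is a dimer. But strong metal chelation turns it into monomers. A stray colourless metal probably occupies the cluster's site and already does the job of joining the subunits.

My other reading concerns glioblastoma cells grown with platelet lysate. That medium can activate interferon signalling by itself, so test compounds probably look weaker than they are. The advice is to change supplements and compare resting baselines. In both cases, adding nothing is mistaken for having nothing there.

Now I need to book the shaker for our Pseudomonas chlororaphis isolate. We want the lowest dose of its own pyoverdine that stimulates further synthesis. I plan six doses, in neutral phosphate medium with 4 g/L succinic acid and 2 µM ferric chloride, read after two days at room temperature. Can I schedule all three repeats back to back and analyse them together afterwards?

My zero dose contains cells capable of producing the very thing I'm titrating. When a system fills its own need, extra input barely registers. Secreted pyoverdine would be my stray metal or my lysate, and because added pyoverdine also brings iron in, I could collect three descending curves and decide that no dose induces. Chelation is the wrong lesson to borrow, since withholding iron encourages secretion. Changing a medium ingredient is closer.

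Which ingredient is something I have to take from P. putida. There, 2 µM ferric chloride induces synthesis, while fresh 2 µM ferrous sulfate can repress it through two shaken days with no chelator. That rests on one strain, so for ours it's only a suspicion.

I'll book a two-day pilot with both salts, putting pyoverdine in before the freshly dissolved, filtered iron. The ferrous zero should grow and stay nearly pigment-free. If it colours, I'll find the lowest repressing iron concentration before booking the repeats.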